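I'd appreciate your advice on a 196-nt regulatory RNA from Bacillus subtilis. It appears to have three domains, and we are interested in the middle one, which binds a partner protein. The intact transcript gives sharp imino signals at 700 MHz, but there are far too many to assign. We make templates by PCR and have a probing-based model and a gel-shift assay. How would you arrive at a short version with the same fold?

An imino spectrum is a fingerprint of base pairing even without assignments. A native fragment keeps its core peaks at their original positions, while rearranged pairing generally creates new ones. That lets you test boundaries directly, which matters because even probing-based models can miss helices.

Begin with a fresh 1D reference of the 196-mer. I suggest 298 K in 20 mM MES, pH 6.0, and 50 mM NaCl, as mild acidity exposes more noncanonical signals. Hold those conditions constant.

Delete 10, 20, 30 and 40 nt from each side, giving 176, 156, 136 and 116 nt, and carry on to the middle domain. Keep track of any nucleotides added for transcription.

For each spectrum, list what appeared and what vanished. Distrust even one distinct new signal. Losing flank signals is acceptable, but losing core signals is not. As a working rule, a signal is core if any shorter construct has it at the reference position.

Do not stop when a construct fails. Half of a severed helix can probably pair elsewhere, and removing it may rescue the fold. Pair your existing primers in new combinations for asymmetric 10-nt cuts, reaching below the failed lengths. Recovered native signals mark promising ends.

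Now find neighbours on either side of a change, including pairs where both fail. Anchor one end and lengthen the shorter construct one nucleotide at a time. Skip none, since one residue can determine whether a distant hairpin forms. Afterwards, try trimming the anchored end.

Select the smallest construct with a complete core pattern and no additions. Compare its imino NOESY with the intact RNA's and run your gel shift, because matching spectra cannot guarantee matching tertiary structure. Then assign using models compatible with the noncanonical pairs you observe.

Experience with this strategy is limited and excludes magnesium, so repeat the overlay with magnesium if binding requires it. If your RNA is really one domain, it may have no separable core.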